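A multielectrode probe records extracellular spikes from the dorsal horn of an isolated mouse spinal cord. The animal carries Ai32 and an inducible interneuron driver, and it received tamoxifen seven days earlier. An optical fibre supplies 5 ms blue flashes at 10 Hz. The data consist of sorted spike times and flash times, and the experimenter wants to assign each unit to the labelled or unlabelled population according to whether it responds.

The probe detects only threshold crossings. Photocurrent I charges a membrane with resistance R and time constant τ according to τ dΔV/dt = IR − ΔV, so ΔV = IR(1 − exp(−t/τ)).

A week after induction, I may be around 10 pA. With R = 1 GΩ and τ = 30 ms, a 5 ms flash yields 1.5 mV, so labelled units appear unlabelled.

Because I grows for weeks, allow at least three. That estimate comes from one line, so patch labelled cells under your fibre, test 0.1, 2 and 10 Hz, and classify units at a rate that reliably evokes spikes.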